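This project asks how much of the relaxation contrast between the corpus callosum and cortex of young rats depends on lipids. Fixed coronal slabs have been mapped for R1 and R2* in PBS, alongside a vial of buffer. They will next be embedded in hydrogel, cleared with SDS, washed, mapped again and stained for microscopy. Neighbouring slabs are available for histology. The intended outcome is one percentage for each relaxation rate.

**Acquisition.** Each cleared slab will be imaged in PBS and again, before staining, after its size and rates have plateaued in 47.5% thiodiethanol (TDE). PBS alone would probably overstate the lipid share, because clearing can as much as triple tissue volume and dilute the remaining sources of contrast. Segmentation at every stage will test whether TDE restores both regions to baseline size. Every session will include a vial of medium.

**Outcomes.** For each rate, contrast C is callosum minus cortex. We will present 1 − C(after)/C(baseline) as both a buffer-matched PBS value and a volume-matched TDE value.

**Exploratory check.** We will multiply each region's excess rate over the medium by its volume relative to baseline and recompute C. This correction is unvalidated. Agreement between media would favour dilution, while disagreement would suggest solvent effects or an inadequate model.

**Limits.** Contrast recovery in TDE has little supporting evidence and cannot be assumed in young rats. Neither outcome isolates lipid. We will review vials and echo decays for TDE effects, and assess neighbouring slabs for iron loss and uncleared lipid.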